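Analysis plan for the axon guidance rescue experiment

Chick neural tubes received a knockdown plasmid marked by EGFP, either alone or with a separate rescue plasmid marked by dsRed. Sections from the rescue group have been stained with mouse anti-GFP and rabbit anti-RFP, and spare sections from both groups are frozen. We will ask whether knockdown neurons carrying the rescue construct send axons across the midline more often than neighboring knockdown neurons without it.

We will verify that red staining identifies dsRed before assigning any neuron to the rescue class. Some rabbit anti-RFP antibodies also bind EGFP. Sorting by color alone could then place knockdown-only neurons in that class, diluting a real rescue and emptying the comparison group. Support for this concern comes from cell culture and is qualitative, so we will test it in our tissue.

Spare knockdown-only sections, which contain EGFP without dsRed, will receive the complete antibody cocktail and identical imaging. We will examine red intensity over the full range of green intensity. A newly prepared dsRed-only sample will confirm sensitivity.

If knockdown-only neurons show red that disappears when anti-RFP is withheld, we will restain with another antibody that passes both controls. Our fallback is native dsRed in sections never exposed to anti-RFP, recognizing that weak expressers may be misclassified as negative.

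Thresholds will be fixed from the controls before axons are scored. We will then compare crossing frequency between double-positive and green-only neurons within each embryo, treating embryos as the replicates.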